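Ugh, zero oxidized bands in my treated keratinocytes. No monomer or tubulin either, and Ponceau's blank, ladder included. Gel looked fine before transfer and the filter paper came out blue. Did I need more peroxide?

No, the transfer failed. With even the ladder missing, this blot says nothing about your peroxide dose.

Most likely the stack or leads were reversed, sending the proteins into the filter paper. Blue ladder marks on the gel-side paper would confirm that. If they're on the paper behind the membrane, suspect overtransfer or PVDF that wasn't wetted in methanol. Diffuse blue alone may just be tracking dye.

Rerun your leftover lysate, still without reductant, with the gel toward the negative electrode (usually black) and the membrane toward the positive. For a wet transfer, 100 V for an hour in the cold is a good start, using 0.2 µm membrane for small proteins. Check that the ladder is on the membrane before fully separating the stack, and Ponceau it before blocking.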